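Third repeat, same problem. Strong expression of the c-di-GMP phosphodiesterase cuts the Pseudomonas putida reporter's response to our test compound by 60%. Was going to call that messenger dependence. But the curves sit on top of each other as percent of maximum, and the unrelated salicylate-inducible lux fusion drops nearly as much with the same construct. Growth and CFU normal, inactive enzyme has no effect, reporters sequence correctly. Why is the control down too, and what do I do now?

Most likely, the active enzyme is lowering reporter output generally, which can happen with normal growth and CFU. Superimposable normalized curves mean the amplitude has changed without any shift in sensitivity, and the salicylate control says most of that loss isn't specific to your compound. This neither shows nor rules out messenger dependence.

The inactive enzyme argues against simple expression burden, provided it accumulates equally, but can't control for side effects of catalysis. The active enzyme could be altering the FMNH2, ATP, NADPH or oxygen supply that lux needs. Less likely are altered transcription or reporter plasmid copy number, or reduced clumping and attachment changing the optical readings.

Next, try raising c-di-GMP, by deleting a major phosphodiesterase (and complementing it) or mildly expressing a diguanylate cyclase. Run full dose-response curves for your compound and salicylate, including zero dose. Compare raw plateaus, then normalize and fit EC50s. A shift for your compound alone would support dependence. Accumulation can be cleaner than depletion, but not in every system, so check that salicylate is spared and watch for clumping.

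You can also titrate the phosphodiesterase down to a level that spares the salicylate control and look for the opposite shift. Either way, confirm that c-di-GMP changes, ideally by LC-MS. If it does and the two reporters always move together, sensing is probably independent of c-di-GMP.

To locate the general effect, compare empty vector, active and inactive enzyme in a constitutive lux strain, and measure your target transcript and lux mRNA by RT-qPCR with and without compound. If light falls while transcripts hold, the problem is the readout, so switch to GFP or lacZ. If both reporters' transcripts fall, check copy number and treat it as a broader expression effect. Also compare fold induction in your existing data, since an equally reduced baseline supports general dimming.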